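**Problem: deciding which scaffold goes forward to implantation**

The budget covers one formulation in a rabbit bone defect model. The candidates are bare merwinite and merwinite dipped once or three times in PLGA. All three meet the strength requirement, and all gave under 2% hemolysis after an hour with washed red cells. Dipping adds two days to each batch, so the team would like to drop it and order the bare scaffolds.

**Action:** Hold the order. Merwinite keeps reacting with its medium, so formulations that tie at one hour may differ by tens of percentage points after a day.

Incubate separate triplicates at 37 °C for 1 and 24 hours, at equal loading. Give each time its own saline control, water-lysed control and cell-free scaffold blanks, since cells age and particles accumulate. From blank-corrected supernatant absorbances, calculate hemolysis (%) = 100 × (sample − saline)/(water − saline).

Report both times, and judge the coating on the later one. Late lysis needs follow-up but does not prove harm in animals.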